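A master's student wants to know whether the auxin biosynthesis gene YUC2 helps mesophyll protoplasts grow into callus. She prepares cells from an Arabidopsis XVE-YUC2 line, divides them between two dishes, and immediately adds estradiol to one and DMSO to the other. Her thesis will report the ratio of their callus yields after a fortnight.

**1. Would a ratio near one show that YUC2 does nothing?**

No. XVE can be partly active without estradiol. If that activity supplies enough enzyme, both dishes could outperform wild type equally. The ratio measures only what further induction adds.

**2. Which comparison answers her question?**

She should test the line against identically treated wild type at every dose, zero included. Both genotypes, isolated in parallel and plated equally, need untreated wells and wells with vehicle, 0.1, 1 or 5 µM estradiol, each in 0.1% DMSO. She should compare day-14 calli per plated cell across three isolations, blocking by isolation and adjusting for multiple tests. A gain without inducer calls for RT-qPCR and an independent line, because insertion site or cell quality could also explain it.

**3. When should she add estradiol?**

She should try both plating and just before the first divisions, usually around day 4. The latter can yield more callus, but evidence is limited, so she should time divisions in her own dishes and test both.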